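A band-shift blot is supposed to tell you whether the yeast kinase Chk1 has been phosphorylated after DNA damage. It does so for the wild type. But a mutant with only a little phosphorylation can look negative until you concentrate the protein and probe for the modification directly.

Cell staining for the protein LRRK2 can mislead in much the same way. Human immune cells light up, while ordinary mouse cells may look just like knockouts, probably because they hold less. Both assays were fitted to a strong signal, and both report "some" as "none".

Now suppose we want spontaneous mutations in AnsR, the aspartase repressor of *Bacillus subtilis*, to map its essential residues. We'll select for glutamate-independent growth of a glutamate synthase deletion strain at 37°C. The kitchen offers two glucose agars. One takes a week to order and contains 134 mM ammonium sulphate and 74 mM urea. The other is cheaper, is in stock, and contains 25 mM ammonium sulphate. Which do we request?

Once again, something feeble has to clear a bar, and conditions adequate for its vigorous counterpart may hide it. Our faint band is growth supported by aspartase running backwards. On the stock agar, that growth is probably too slight to give colonies, so we'd collect nothing and imagine that repressor mutations were scarce.

Unlike the blot, this calls for strengthening the process itself. Order the first agar, because this bypass is recovered readily when its substrate is about five times the standard level, especially with urea. Spread 10⁷ washed cells per plate, start picking repressor candidates around day three, and keep the plates for at least eight days.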